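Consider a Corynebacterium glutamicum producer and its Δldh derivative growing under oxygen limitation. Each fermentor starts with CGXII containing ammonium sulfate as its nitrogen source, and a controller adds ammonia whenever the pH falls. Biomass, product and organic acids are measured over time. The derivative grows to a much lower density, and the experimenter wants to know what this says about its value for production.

Neutralising one mole of protons delivers 14 g of nitrogen. With acids in mol/L, dosed nitrogen in g/L is thus about 14 × (lactate + acetate + 2 × succinate). Deleting ldh shrinks this sum, so poor growth cannot simply be assigned to redox balance.

Replicate both strains with and without 5 g/L filter-sterilised urea, even if ammonium seems ample, because its CO2 may also help. Halved growth can recover almost fully, although evidence is sparse and the mechanism uncertain.

Since biomass may be recoverable, shortlist by titre divided by dry biomass, check absolute titre, and choose in fed-batch using the improved medium for both.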